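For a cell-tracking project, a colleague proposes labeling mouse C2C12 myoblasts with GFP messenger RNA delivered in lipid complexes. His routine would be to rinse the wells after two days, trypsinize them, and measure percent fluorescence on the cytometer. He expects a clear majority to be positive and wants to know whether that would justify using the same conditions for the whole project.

A positive majority could be a majority of very few survivors, because the rinse removes detached cells. He needs the number of living, labeled cells per well.

Plasmid lipofection can kill more than half the cells of a sensitive human cancer line, largely through caspase-dependent apoptosis, and the caspase inhibitor Q-VD-OPh improves survival in HeLa and AsPC-1. With RNA and mouse myoblasts, he should check for a benefit before making it routine.

He should give triplicate wells 100 µM Q-VD-OPh, which is 1 µL of 50 mM stock per 500 µL, and give another three the same volume of DMSO. Untransfected wells provide a baseline. The complexes go in 20 minutes later, and the treatments stay for 48 hours, including in replacement medium. He should then combine floating and attached cells, count them, and read dye exclusion and GFP. Yield is total cells × viable fraction × positive fraction among viable cells.

I recommend keeping the inhibitor if that yield improves, and otherwise trying less RNA or lipid.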